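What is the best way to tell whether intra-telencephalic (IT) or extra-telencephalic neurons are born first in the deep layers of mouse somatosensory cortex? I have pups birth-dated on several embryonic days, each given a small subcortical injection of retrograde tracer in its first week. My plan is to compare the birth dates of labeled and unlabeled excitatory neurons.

Give IT neurons their own label. Small subcortical injections mostly catch E13.5 births and skip E12.5 neurons, which lack callosal labeling too. Treating everything unlabeled as IT therefore makes that class look too old and can flip your answer.

Saturate the corpus callosum with fluorescent cholera toxin B at P5, while IT neurons still have their transient crossing axons. At P10, count in the opposite hemisphere of well-filled brains. For each layer and birth date, divide traced birth-dated neurons by all birth-dated excitatory neurons. The remainder are only presumptively extra-telencephalic.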